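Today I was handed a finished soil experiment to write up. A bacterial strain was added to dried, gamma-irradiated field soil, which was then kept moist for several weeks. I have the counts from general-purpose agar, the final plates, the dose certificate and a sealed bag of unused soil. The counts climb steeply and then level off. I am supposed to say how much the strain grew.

A quick calculation would credit the strain with every colony, including any from soil organisms that survived irradiation and multiplied after wetting. The certificate cannot exclude those, because it only records a dose. I will test representatives of each colony type by strain-specific PCR and multiply the final total by the fraction confirmed. I will also incubate replicate portions of the unused soil, moist and uninoculated, for the full duration, plating periodically and keeping plates at least a week. Until then, I have only an upper bound and cannot claim growth.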